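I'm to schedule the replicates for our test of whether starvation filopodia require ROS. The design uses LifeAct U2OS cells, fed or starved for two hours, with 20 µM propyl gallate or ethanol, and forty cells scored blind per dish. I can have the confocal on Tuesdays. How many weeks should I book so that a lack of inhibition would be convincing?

A negative result counts only if the treatment lowers the suspected signal. An agent that transforms one reactive species into another may raise it instead, and repetition just makes the misleading answer more precise.

That applies to this design. Propyl gallate at this dose gives starved U2OS cells more filopodia, probably by dismutating extracellular superoxide into the real signal, H₂O₂. I could spend weeks confidently rejecting a true dependence.

So the dishes must change before I count Tuesdays. Every session needs starvation with and without 60 µg/mL catalase, and complete medium with and without 0.2 mM H₂O₂. I'll keep the propyl gallate dishes and add a starved one with catalase too, to see whether the enhancement disappears. I'll book three independent sessions initially, calculate (starved − starved with catalase) / (starved − fed) from each session's means, and let that spread decide whether I need more.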